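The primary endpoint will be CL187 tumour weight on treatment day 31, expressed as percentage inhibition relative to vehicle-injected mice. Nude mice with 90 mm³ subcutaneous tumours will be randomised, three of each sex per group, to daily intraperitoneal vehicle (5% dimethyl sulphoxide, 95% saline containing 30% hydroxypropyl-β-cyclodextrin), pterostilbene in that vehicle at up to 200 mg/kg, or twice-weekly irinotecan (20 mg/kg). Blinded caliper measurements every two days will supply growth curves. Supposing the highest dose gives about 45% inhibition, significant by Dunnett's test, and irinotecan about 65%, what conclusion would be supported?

Your endpoint responds to the mass of tissue excised, including fluid, stroma and necrosis as well as tumour cells. A 45% difference would be hard to produce through water content alone, especially if the caliper curves separate progressively.

The vehicle deserves a look. Assuming 10 mL/kg, you would give roughly 0.5 g/kg of dimethyl sulphoxide and 3 g/kg of cyclodextrin daily, which could irritate the peritoneum or affect cholesterol handling. However, your controls receive the same injections. If pterostilbene were inactive, both groups would experience any vehicle effect and inhibition would be near zero. To create your result, the vehicle would have to act very differently with drug present. Pterostilbene does occupy some cyclodextrin, but that would explain the gap only if the extra free cyclodextrin nearly doubled control tumour mass, which is implausible. You don't need a saline arm for this comparison.

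General toxicity could also slow tumour growth at 200 mg/kg. Explaining an effect this large would usually require evident weight loss or poor condition, so report body weights and necropsy findings. Nothing you describe suggests that problem.

You could conclude that daily intraperitoneal pterostilbene at 200 mg/kg inhibits CL187 xenograft growth, reducing day 31 tumour weight by about 45% relative to vehicle. Irinotecan's 65% confirms that the model responds to an active drug. The result would not establish regression, mechanism or oral efficacy, and Dunnett's comparisons against vehicle do not rank the two drugs.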